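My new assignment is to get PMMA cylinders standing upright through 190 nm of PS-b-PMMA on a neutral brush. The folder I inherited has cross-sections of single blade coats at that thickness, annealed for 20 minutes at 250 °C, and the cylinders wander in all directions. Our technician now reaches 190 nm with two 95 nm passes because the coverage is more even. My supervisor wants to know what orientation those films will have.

A blade-coated layer can stay largely intact under a second coat, even one cast from the same solvent. Heating then seems to produce domains in each layer faster than it erases the boundary. So the wandering cylinders in my folder do not answer the question, and I need to know what 95 nm does alone.

First I will measure thickness after each pass. If the second adds much less than the first, I will adjust the coating, starting from 1–3 wt% in toluene, 15–35 mm/s and a gap near 50 µm.

Then comes the key sample, one annealed thin coat. Should it be vertical, I will predict two vertical layers that align and fuse through the full depth.

That is a hypothesis based on qualitative evidence. To check it, I will pull one-pass and two-pass 190 nm films off the heat at around 5, 60, 300 and 1200 seconds and quench them below the glass transition. Top views would hide the lower half, so I will infiltrate with metal oxide, remove the polymer, and look side-on for continuous cylinders that last.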